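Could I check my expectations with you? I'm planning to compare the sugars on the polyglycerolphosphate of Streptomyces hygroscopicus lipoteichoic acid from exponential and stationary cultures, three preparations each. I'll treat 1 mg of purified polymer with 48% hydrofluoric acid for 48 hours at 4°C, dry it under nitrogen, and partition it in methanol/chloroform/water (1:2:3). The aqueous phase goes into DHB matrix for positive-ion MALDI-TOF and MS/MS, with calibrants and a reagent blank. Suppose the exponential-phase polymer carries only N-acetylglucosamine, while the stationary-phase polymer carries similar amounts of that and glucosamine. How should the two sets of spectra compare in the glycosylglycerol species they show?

The first thing I'd think about is the two days in hydrofluoric acid, because your comparison rests on one acetyl group. If the acid removed it, you would be making glucosamine yourself. But cold aqueous HF cleaves phosphate esters while largely sparing amides, and removing an N-acetyl group takes something like hot, strong acid or alkali. Both sets also get identical treatment, so a trace of deacetylation couldn't convert half the sugar in stationary samples while sparing the exponential ones. I'm comfortable that the difference would be native.

So the backbone should come apart into glycerol and glycosylglycerols, which enter the aqueous phase while the lipid anchor goes into the chloroform. The exponential preparations should show N-acetylglucosaminylglycerol, with a calculated m/z of about 318.12 for the sodium adduct and 296.13 for the protonated form. The stationary preparations should show that same species plus glucosaminylglycerol, 42.01 lower, at about 276.11 and 254.12 respectively.

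In MS/MS, I'd expect the protonated ions to lose glycerol, 92 Da, giving m/z 204.09 for the acetylated sugar and 162.08 for the free amine. Equal amounts needn't give equal peak heights, since the amine protonates more readily, and your blank will identify the DHB peaks in this region.

You should see one glycosylglycerol species in all three exponential preparations and two in all three stationary ones, with the glucosamine species absent or negligible in the exponential set.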